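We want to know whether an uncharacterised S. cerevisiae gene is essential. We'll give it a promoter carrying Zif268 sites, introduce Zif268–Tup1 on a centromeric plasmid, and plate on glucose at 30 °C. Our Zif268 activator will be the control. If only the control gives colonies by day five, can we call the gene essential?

Your inference assumes that the silencer acts at one address, yet that address is very short. Short sequences recur by chance across a genome, and a protein that shuts genes down may do so wherever it lands.

Zif268 reads nine bases, which gives roughly 90 chance matches in yeast. Silencing another essential gene would empty your plate too, so you could call a dispensable gene essential.

Zif268–Tup1 can prevent pickable colonies by itself, probably for this reason, and a healthy activator doesn't control for that. Rebuild it as TetR, a linker with an SV40 nuclear localisation signal, and Tup1, expressed from the HAC1 promoter. TetR's operator spans 19 bases, and this fusion permits normal growth. Put four tet operators in your gene's promoter, and confirm that both the edited strain without repressor and the unedited strain with repressor grow before interpreting an empty plate.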